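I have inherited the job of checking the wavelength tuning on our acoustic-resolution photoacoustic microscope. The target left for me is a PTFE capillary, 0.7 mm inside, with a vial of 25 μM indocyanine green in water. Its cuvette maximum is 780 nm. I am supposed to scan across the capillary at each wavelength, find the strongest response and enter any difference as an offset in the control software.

That assumes the dye is unchanged by the capillary. But aqueous ICG collects on PTFE, where it seems to aggregate. I could see a maximum near 800 nm and two bands of more similar height with a perfectly tuned laser. Entering that offset would spoil everyone's later measurements.

I need absorbers that stay stable. I'll match copper and nickel sulfate to the dye's peak absorbance, take cuvette spectra of all three, and scan them beside water in identical, equally lit capillaries.

The depth slices come first. If only ICG is hollow, that indicates adsorption. If the sulfates are hollow too, I must consider transducer bandwidth or reconstruction.

Next I'll average each whole capillary, including its wall, subtract background, and convert that signal S using copper's absorbance A: P(λ) = S(λ) × A_copper(λ) / S_copper(λ). Nickel is my independent test. If it agrees with its cuvette curve while ICG disagrees, I enter no offset. Nor can I simply allow 20 nm for the dye, since that estimate comes from very limited conditions.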